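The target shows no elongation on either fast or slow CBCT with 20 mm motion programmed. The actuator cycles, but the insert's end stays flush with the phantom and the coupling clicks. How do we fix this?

The coupling is almost certainly slipping or disengaged, so the insert isn't moving and the scans are correctly showing a stationary target.

Switch off the drive, disconnect the rod and slide the insert by hand through its full travel.

- If it slides freely, the coupling is probably loose. Reseat the rod fully and tighten the clamp or set screw, against the shaft's flat if it has one. A pen line across the joint will reveal any further slip.
- If it sticks, the clicking is probably the coupling giving way under load. Remove any transport lock or tape, clean the bore, and align the actuator so the rod enters straight. Check the manual before using lubricant.
- If it slides freely but still clicks after tightening, look for stripped threads, a cracked hub or a sheared pin, and get a replacement from the manufacturer.

Before rescanning, centre the insert in its travel and run 5 mm, then 20 mm, with a 4 second period, measuring against a ruler. Check whether your software means 20 mm peak to peak or ±20 mm.

With 20 mm total travel, the slow scan should show a faint envelope about 20 mm longer than the target. A fast scan may show less if it covers under one cycle. At ±20 mm with a waveform that lingers at exhale, it can look almost stationary even over a full cycle, so judge the repair by the ruler and slow scan. Repeat any motion measurements made since you last saw the insert move.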